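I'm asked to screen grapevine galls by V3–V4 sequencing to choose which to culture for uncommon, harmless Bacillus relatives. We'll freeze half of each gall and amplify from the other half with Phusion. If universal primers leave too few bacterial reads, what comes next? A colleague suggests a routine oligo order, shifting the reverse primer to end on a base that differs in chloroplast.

That fix works by making extension awkward on one template. But if the enzyme can simply remove the awkward nucleotide, the barrier is gone. Phusion's proofreading can do just that to the chloroplast mismatch. Host reads would again bury the rare bacteria, and I'd pass over galls worth culturing. The evidence is divided, with one gall exception that nobody has explained, so I'll treat this as likely and check.

I'll take the suggestion, since one mismatch can nearly clear chloroplast without blockers, but add a phosphorothioate linkage between the last two bases from the start. Failing that, I'll use non-proofreading Taq. Before screening, I'll sequence several extracts with old and new primers. My provisional expectation of 30–90% bacterial reads, the others mostly mitochondrial, applies only once that comparison shows chloroplast nearly gone.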